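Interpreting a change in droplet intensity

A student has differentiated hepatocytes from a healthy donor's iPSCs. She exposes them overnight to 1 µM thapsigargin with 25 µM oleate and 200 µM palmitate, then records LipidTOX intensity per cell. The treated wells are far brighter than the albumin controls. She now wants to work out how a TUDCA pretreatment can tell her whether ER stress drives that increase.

The usual comparison, cocktail (S) against cocktail plus TUDCA (R), treats all lipid as rescuable, although fatty acids alone already produce some amount F.

Since S = F + (S − F), undoing thapsigargin's contribution removes only the proportion (S − F)/S, which can be under half. The fraction of that contribution rescued is therefore (S − R)/(S − F).

At high palmitate, even this fraction can reach zero, for reasons still unsettled, so subtraction alone cannot recover it. She should measure all three quantities at 0, 50, 100 and 200 µM palmitate, keeping oleate fixed, and judge rescue at the lowest load that clearly separates S from F.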